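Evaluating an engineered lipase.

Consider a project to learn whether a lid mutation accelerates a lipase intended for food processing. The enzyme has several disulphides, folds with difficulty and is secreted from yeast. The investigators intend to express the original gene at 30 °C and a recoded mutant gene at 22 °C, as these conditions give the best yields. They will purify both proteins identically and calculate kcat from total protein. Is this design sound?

The mutation is accompanied by two other changes, in codons and expression temperature, so the design cannot isolate it. Such changes can accompany severalfold differences in apparent kcat in affinity-purified enterokinase light chain secreted by E. coli. For a lipase made in yeast, this is a possibility to guard against.

Both proteins should share one coding background and production protocol. Since matching alone proves no mutational effect, the investigators should also compare kcat/Km, titrate active sites where practical, and accept only differences that exceed the spread of independent preparations and survive a second expression condition.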